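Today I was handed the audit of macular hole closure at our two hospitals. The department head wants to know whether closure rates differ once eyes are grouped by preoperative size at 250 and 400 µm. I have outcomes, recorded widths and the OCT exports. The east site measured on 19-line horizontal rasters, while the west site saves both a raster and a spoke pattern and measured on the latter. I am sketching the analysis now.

I can't compare these groups yet. A hole's size is its narrowest gap in its widest meridian, which usually lies off-horizontal. West's spokes can find it, whereas east's rasters will read around 50 µm low. East's "medium" group therefore probably includes holes west would call large, which could make its surgery look worse.

I'll remeasure west's rasters and compare closure using unadjusted horizontal widths at both sites. Then I'll repeat with west's radial widths, moving east's holes within 40 µm below a cutoff up one group. That allowance has slender support, so I'll check it against west's paired differences.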